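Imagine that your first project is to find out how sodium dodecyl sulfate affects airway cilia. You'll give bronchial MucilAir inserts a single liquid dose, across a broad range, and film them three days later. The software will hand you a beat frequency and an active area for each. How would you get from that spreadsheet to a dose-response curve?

You need another column first, showing how much of each insert is alive. Surfactants can kill most of this tissue and still leave either video number high, so plenty of motion doesn't establish health.

After filming, run resazurin on those same inserts, compare with vehicle, and confirm damage by histology. Now plot both numbers against viability. Wherever survival is poor but the area passes your threshold, watch the movie. If you see attached cilia beating, report survivors in damaged tissue. If you see drift, debris or floating cells, remove those readings before you fit.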